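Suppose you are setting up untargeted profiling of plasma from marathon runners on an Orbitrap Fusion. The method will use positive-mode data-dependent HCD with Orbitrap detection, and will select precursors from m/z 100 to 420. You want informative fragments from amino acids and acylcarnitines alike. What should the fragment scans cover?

A peak's height reflects both how much fragment forms and how well it is detected. On a Fusion, detection can fall off above roughly five times the scan's starting mass. The customary 50 therefore puts fragments above 250 at risk, while 85 would move that boundary to about 425 and sacrifice everything below 85.

The rule rests on sparse examples, and labs' results disagree. So alternate both starts repeatedly on a standard near m/z 400, with other settings fixed. Choose 85 if absolute intensities rise above 250 and hold at 85–250. Without that rise, choose 50.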